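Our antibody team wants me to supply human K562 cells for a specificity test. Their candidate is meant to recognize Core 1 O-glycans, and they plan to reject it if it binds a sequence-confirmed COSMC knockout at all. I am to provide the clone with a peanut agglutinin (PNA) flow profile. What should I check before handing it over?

PNA binds desialylated Core 1, the product of C1GALT1. Removing its chaperone COSMC leaves weak staining in HEK293 and SH-SY5Y, probably from surviving Core 1. If K562 does likewise, we could reject a good antibody.

I will apply neuraminidase (100 mU/ml, one hour, 37 °C), then biotinylated PNA (0.2 μg/ml). Provided wild type is bright, a clone matching its no-lectin control passes. A dim clone gets compared with a verified K562 C1GALT1 knockout. If they match, I will supply the original. If mine is brighter, I will supply the C1GALT1 knockout.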